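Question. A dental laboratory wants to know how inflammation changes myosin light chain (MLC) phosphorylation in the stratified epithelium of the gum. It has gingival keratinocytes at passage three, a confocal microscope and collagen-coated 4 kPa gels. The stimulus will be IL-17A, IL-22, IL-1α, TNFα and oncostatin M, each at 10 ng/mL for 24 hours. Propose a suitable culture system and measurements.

Model answer. The question concerns a layered tissue, whereas the handiest culture would put every cell directly on matrix. When a model changes what cells hold on to, the same signal can sit in different structures, and a treatment may strengthen one while dismantling another.

Gingival cells on gels would grip matrix, but most cells in the gum epithelium grip their neighbours. Inflammation may enlarge the first attachment and weaken the second, so gels could suggest an increase where the tissue has a decrease.

In skin models this reversal occurs. These cytokines raise phospho-MLC in keratinocyte monolayers, even on soft gels, yet lower it in stratified epidermis at 24 hours. Anchorage is an unproven explanation, and for gum the reversal is only a suspicion.

I would therefore grow stratified gingival cultures, with monolayers alongside. After mapping phospho-Ser19 and phospho-Thr18/Ser19 MLC in untreated sections, I would measure background-subtracted intensity across the epithelium and in each layer, and examine border continuity. Treated/control ratios, calculated within each model, would show whether the directions agree. Disrupted junctions and nuclear YAP cannot replace this measurement, since in skin models both appear whether phospho-MLC rises or falls.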